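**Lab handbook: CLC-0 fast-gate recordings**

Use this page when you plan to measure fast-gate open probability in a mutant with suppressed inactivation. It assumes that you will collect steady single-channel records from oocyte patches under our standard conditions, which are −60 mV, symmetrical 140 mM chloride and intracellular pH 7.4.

The three current levels arise from two pores, each with its own fast gate, while a slow gate shuts both together. Y512A still closes both pores frequently, and its briefer extra closures resemble fast gating. They are probably slow-gate events, although another closed state in each pore may be involved.

1. Choose C212S when possible, because it has essentially no closures above 100 ms here.
2. Inspect at 5 Hz to expose long closures, and idealize a separate 100 Hz copy to resolve fast ones.
3. With either mutant, remove zero-current events over 50 ms and their time. Editing by eye misses extras that can lower your estimate.
4. Confirm that fast closures average about 10 ms, so that you sacrifice under 1%.
5. Calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), where Tₙ is retained time with n pores open. T₁ is halved because only one pore conducts.
6. Report the excluded fraction and Po at 40 to 100 ms cutoffs, because ours is workable but not proven best.
7. Keep the original file. Every closure counts toward mean current, so calculate that from the uncut record.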